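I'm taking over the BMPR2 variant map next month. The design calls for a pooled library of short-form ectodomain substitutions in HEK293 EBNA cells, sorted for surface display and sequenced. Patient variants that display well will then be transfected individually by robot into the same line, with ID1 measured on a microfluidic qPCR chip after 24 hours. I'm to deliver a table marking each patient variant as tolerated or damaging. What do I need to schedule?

The usual route would be to mark anything with good display and a normal ID1 response as tolerated, but that rule would let N126S through. It clears both hurdles in EBNA cells while giving no receptor-driven reporter signal in HepG2 or 2H-11. Sorting and automation give me more variants without changing what a pass means. My severe binding controls would look convincingly bad in any of those lines, so they wouldn't alert me.

I can keep the screen for finding severe defects. The patient variants that pass need another stage.

First, I'll array them in the same tailless construct, since it signals without ligand. Alongside them go wild type, empty vector, G83E for no signalling, G89E for reduced signalling, and N126S.

Second, I'll set up EBNA and endothelial 2H-11 cells in parallel, each at three receptor DNA doses. It's still an open question whether the cells or the assay account for the disagreement, so I won't just move the chip protocol to a new line. Both hosts get one readout, one timetable and one serum treatment. This is the part to protect if time gets short.

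Third, I'll cotransfect receptor, BRE-luciferase and β-galactosidase in triplicate, using 24-well plates and DMEM with 10% fetal bovine serum. I'll wait 48 hours, remove serum overnight, and read the two reporters.

Fourth, I'll take luciferase over β-galactosidase for every well and convert it to (variant − empty vector)/(wild type − empty vector), separately for each host and dose.

Then I can make the calls. If EBNA is alone in passing a variant whatever the dose, I go with 2H-11. If EBNA shows the defect with less DNA or under the shared protocol, those become our screening conditions. If both pass it and the defective controls fail, I write "no defect detected" and state the conditions.

I'll book the endothelial cultures now and add an "unclassified" category for everything that has only an EBNA pass.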